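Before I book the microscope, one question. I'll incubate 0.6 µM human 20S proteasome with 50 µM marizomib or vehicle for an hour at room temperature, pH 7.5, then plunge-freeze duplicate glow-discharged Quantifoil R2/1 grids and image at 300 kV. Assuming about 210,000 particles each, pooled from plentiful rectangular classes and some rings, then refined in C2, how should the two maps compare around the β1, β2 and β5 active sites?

I'll start by counting sites. Each barrel has two copies of β1, β2 and β5, so 0.6 µM proteasome gives 3.6 µM catalytic threonines, and 50 µM marizomib is about a fourteenfold excess. Binding won't exhaust it, but its β-lactone hydrolyses at pH 7.5, on a rough timescale of tens of minutes. Could it disappear before the slowest site reacts? Even a pessimistic five-minute half-life gives an exposure equivalent to about 6 µM for the whole hour. Marizomib inhibits β5 at low nanomolar concentrations, β2 at tens and β1 at hundreds, roughly, so I still expect all three to fill. Once attached, it loses chloride and forms a cyclic ether that protects the ester from hydrolysis, so the adducts should last through freezing.

Next I wonder whether mostly rectangles and some rings means missing directions. The rectangles are side views, and barrels lying at different rolls about their long axis supply a full belt of projections, enough to fill Fourier space. Trouble would need mostly end views or side views locked at one roll angle. The former isn't the case, and the latter is unlikely for such a nearly cylindrical particle. C2 is the correct symmetry and keeps the three catalytic subunits distinct, while 210,000 particles provide 420,000 asymmetric units, plausibly enough for roughly 3 Å with good ice.

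I therefore expect the treated map to show extra density continuous with Thr1 at β1, β2 and β5 in both rings, with the cyclohexenyl group pointing into each S1 pocket. The vehicle map should show those pockets empty apart from solvent. The surrounding backbone should be nearly superimposable, with at most small side-chain adjustments, such as at Met45 of β5. I'd book the microscope.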